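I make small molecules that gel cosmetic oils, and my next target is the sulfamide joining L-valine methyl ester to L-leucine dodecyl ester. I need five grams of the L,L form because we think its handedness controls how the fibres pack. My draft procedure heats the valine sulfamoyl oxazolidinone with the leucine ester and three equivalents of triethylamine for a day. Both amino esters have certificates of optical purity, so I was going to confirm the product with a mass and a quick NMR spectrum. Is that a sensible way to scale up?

Those certificates describe the esters before their day in hot triethylamine. Each has an α-hydrogen that base may remove and replace on either face. If a tenth of each centre inverted independently, 18% of your gelator would be the wrong diastereomer, and complete scrambling would make it about half. The mass would still be correct, and washing would not help.

I would go through the sulfamoyl chloride, which needs heat only while base is absent. Try it on a small portion first.

Make valine methyl ester hydrochloride up to about 2 M in acetonitrile and add 3.3 equivalents of sulfuryl chloride. Keep it between 60 °C and reflux for 24 hours, leading the acidic gases into a scrubber. Evaporate, slurry the residue in ether for an hour, filter, and concentrate the filtrate. Allow for losing about a fifth here.

Take that material straight into dichloromethane at about 0.14 M, together with 1.1 equivalents of leucine dodecyl ester hydrochloride. Only once the flask is cold in ice should you add triethylamine, about 1.3 equivalents. If the reaction stops short, cool it again and work up towards the 2.1 equivalents needed to neutralize all the acid. Give it half an hour at room temperature, wash with 1 M hydrochloric acid and brine, and run a column. Budget for losing another quarter.

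Before making gels, examine both crude and purified samples. Close pairs of α, β or carbonyl carbon lines should make you think of diastereomers first. Get the ratio from resolved methoxy singlets or HPLC, and add some product made from D-valine to prove that you could see the other isomer. LC-MS will identify symmetrical byproducts, while enantiomeric purity needs a chiral column.

Evidence for the scrambling is slight and comes from aspartate and glutamate compounds. Only these measurements will tell you how your pair behaves by either route.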